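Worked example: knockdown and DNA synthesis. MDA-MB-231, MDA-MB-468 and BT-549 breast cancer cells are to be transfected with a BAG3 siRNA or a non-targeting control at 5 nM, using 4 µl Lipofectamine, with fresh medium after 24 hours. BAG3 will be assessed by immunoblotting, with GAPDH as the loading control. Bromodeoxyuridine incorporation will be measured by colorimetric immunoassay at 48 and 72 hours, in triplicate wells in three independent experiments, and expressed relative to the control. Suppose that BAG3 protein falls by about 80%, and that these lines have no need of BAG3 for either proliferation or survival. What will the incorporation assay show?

If you ended up wrongly concluding that these cells need BAG3, despite a convincing blot and a healthy control, the likeliest culprit would be the siRNA sequence. Its seed region can repress unrelated transcripts, including some needed for growth. The non-targeting control has a different seed, and the blot reports only on BAG3 and GAPDH, so neither would reveal this. The same off-target effect could also recur in all three lines.

To mislead you, though, that repression would have to lower DNA synthesis beyond ordinary assay variation, roughly 10 to 20%. Some sequences do, but these effects depend on dose, and 5 nM is at the low end of the usual range. It is a possibility to investigate if you see a fall, rather than a reason to predict one.

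Lipofectamine could also slow or kill cells, depending on the well volume receiving those 4 µl. However, both groups get the same amount and the same medium change, so that effect should largely cancel in your ratio.

With BAG3 dispensable for both proliferation and survival, you should see incorporation close to 100% of control in all three lines at 48 and 72 hours, despite the 80% knockdown. If a reproducible drop does appear, test a second, independent siRNA or rescue with siRNA-resistant BAG3 before attributing it to the protein.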